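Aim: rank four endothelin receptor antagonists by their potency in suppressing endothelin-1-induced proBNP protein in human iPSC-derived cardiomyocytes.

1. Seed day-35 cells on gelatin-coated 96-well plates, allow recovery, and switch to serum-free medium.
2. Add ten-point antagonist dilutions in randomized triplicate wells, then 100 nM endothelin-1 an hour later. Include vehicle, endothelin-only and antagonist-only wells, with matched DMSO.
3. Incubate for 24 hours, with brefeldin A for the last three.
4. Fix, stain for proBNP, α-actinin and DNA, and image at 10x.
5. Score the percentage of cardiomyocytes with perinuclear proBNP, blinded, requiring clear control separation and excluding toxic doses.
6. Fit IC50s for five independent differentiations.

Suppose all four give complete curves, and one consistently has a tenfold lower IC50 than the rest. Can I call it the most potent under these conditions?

An antagonist's IC50 depends on the challenge it faces, and 100 nM endothelin-1 is probably far above the concentration needed for a half-maximal response. That will push IC50s above binding constants. However, competitive antagonists at the same receptor experience roughly the same proportional shift, and four complete curves show that the challenge has not overwhelmed any compound.

Some influences would not be shared equally. Endothelin-1 binds very persistently, so an antagonist that dissociates slowly could gain extra advantage from its one-hour head start. The compounds may also differ in receptor subtype preference, stability over 24 hours, or binding to plastic and to any albumin in the serum-free medium. These differences could change the order in another assay or in patients. Here they are legitimate contributors to potency, which means the applied concentration needed to produce an effect under the stated conditions.

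A more damaging possibility is that one compound lowers the score without suppressing induction. Cell injury could do so, but toxic doses are excluded, and scoring only cardiomyocytes limits distortion from changing cell composition. Altered secretion could also change intracellular staining, but brefeldin A restricts export during the same final window in every well. Antagonist-only wells should reveal fluorescence or disturbances of baseline staining, while matched DMSO removes solvent as an explanation.

Counting positive cells also converts a graded signal into a threshold response, so the fitted midpoint need not correspond to a halving of total proBNP. All four compounds pass through the same scoring rule, however, and with clear control separation this is unlikely to manufacture a tenfold gap. Receptor abundance may vary between differentiations, but the advantage persists across all five.

The risk of a false ranking appears low, and the experiment can go ahead as planned. The compound can be called, with high confidence, the most potent of the four at suppressing endothelin-1-induced proBNP under these conditions.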